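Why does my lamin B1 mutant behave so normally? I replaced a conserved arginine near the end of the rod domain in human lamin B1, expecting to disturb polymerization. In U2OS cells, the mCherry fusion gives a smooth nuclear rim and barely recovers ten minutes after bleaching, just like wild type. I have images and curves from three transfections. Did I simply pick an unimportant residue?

**Accepted answer:** You cannot tell yet. Lamin B1 carries a farnesyl group that ties it to membranes, which could produce a stable rim even with poor polymerization. Your images and curves share that blind spot.

Add two constructs, wild type and your arginine mutant, each with serine replacing the CaaX cysteine. Run them beside the originals in U2OS cells, matching brightness and bleached compartment. If the unanchored mutant is more mobile or more cytoplasmic than unanchored wild type, the lipid was probably concealing a defect. Such masking is plausible but unproven for lamin B1, and this comparison checks it.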